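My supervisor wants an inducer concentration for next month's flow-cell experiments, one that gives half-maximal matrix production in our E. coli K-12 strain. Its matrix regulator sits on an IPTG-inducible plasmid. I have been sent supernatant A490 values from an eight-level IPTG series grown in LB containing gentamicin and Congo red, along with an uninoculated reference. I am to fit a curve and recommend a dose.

The midpoint will only mean something if lost dye reflects binding, and here it may not. Gentamicin can precipitate Congo red. That could add false binding and leave so little dissolved dye that the curve flattens early. Rescaling to the reference is unreliable because the cells may change how much precipitates.

I don't know the size of the distortion, as the evidence is qualitative. I will incubate and spin sterile dye broth with and without each additive, watching for red sediment or fading.

The dose must come from a fresh series. I will select overnight, exchange the cells into antibiotic-free LB, and inoculate at OD600 0.05 with 40 µg/mL dye, leaving gentamicin out of every culture and control. After static growth, pellicle disruption and five minutes at 14,000 × g, I will convert A490 to 100 × [1 − (S − B)/C]. Here S is the sample, B its dye-free counterpart, and C the uninoculated dye broth.

Before fitting, I will account for biomass and check plasmid retention by plating, since greater loss at high induction would also bend the curve.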